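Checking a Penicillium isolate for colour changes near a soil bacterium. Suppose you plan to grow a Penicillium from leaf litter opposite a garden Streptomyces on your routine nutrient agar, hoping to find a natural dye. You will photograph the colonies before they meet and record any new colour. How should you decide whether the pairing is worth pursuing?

Run replicate plates of nutrient-free agar beside your routine ones, feeding each organism from a separate plug of its preferred medium. Give both formats fungus-only controls. In Aspergillus nidulans facing Streptomyces rapamycinicus, induced yellow shows well in thin growth without nutrients but seems much less visible in dense growth. The same is unproven for Penicillium, though routine plates alone might miss a dye. Look for colour that precedes contact and is absent from controls. If routine agar shows it clearly, keep that agar. If only the plug plates do, switch to them. If neither does, test concentrated bacterial extract against medium-only extract before dropping the pair.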